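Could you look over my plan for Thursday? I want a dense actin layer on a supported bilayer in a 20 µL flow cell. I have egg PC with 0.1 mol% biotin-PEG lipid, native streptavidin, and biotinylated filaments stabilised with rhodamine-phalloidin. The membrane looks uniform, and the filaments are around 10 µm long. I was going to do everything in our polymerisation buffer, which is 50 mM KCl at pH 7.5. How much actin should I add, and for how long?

Raise the KCl to 0.5–1 M for loading, as this will matter more than the dose. Native streptavidin has a pI near 5, so both it and actin are negative at your pH. At 50 mM they repel each other, and few filaments get close enough for biotin to bind. Salt screens that repulsion.

This choice belongs to your particular linker. If you borrow avidin, stay at 50 mM, because its positive charge pulls actin in and high salt can leave it almost bare. Neutravidin works at either extreme.

On Thursday, saturate the membrane with streptavidin, wash out the free protein and exchange into loading buffer. Prepare a second cell identically, but block its streptavidin with free biotin.

Use filaments with one biotinylated monomer in six. Dilute them to about 50 nM actin in loading buffer and introduce them with a cut tip, since a concentrated dose tends to land in clumps. Give each addition ten minutes and continue until the density levels off. Expect two to five rounds. Then rinse with 100–200 µL at the same salt concentration.

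Look for motionless lines in TIRF. If you see dots, switch to widefield, which may reveal long filaments held at one point. Should filaments float above empty membrane, move towards 1 M KCl before adding more. If they float above a packed layer, you have finished.

The blocked cell should be nearly empty. If it holds much actin, your coverage cannot be credited to biotin, and I would change to neutravidin. Finally, check retention in the buffer you will image in.

These salt choices rest on mostly qualitative imaging. If you want to use less salt, try a short series with a blocked partner at each concentration.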